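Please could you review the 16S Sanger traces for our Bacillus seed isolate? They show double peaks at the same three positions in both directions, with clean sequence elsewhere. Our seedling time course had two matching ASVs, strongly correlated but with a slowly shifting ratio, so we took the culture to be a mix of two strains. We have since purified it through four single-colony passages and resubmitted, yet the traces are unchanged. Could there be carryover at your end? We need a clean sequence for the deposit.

Carryover is very unlikely. From your description, the culture is most probably pure and carries 16S copies that differ at those three positions. Bacillus species commonly have around 8 to 15 rRNA operons, and PCR amplifies them together, giving reproducible double peaks in both directions. Four single-colony passages should have resolved a mixture, and carryover would hardly affect only the same three bases in separate submissions. Further purification will not change the traces.

Differing copies would also explain your two strongly correlated ASVs. The slow shift does not rule out their sharing a genome, since the seedlings may host related strains carrying the variants in different proportions. Check also whether it follows sequencing batch or low read counts, and avoid treating the two ASVs as one strain each. BLAST both against complete genomes of the closest Bacillus species. Exact matches at separate loci in one genome show that they can share a cell, though finding none is weak evidence, as your strain may be unsequenced.

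For the deposit, submit the consensus of both directions with IUPAC ambiguity codes at the three positions, noting that they are attributed to variation between operons. This is normal practice and GenBank accepts it. Please don't simply call the taller peak at each site, since that combination may not exist in any one copy.

The quickest confirmation is to compare relative peak heights before and after purification, or across three or four separate colonies. Similar proportions support variation within one genome, whereas a mixture would give colonies with different single peaks or clearly different proportions. A fresh DNA preparation with a no-template control would address carryover at the same time.

If an unambiguous sequence is required, clone a proofreading PCR product and sequence 10 to 20 clones, accepting variants seen more than once. Alternatively, a long-read genome assembly will resolve every operon and give a firmer species identification, which 16S alone often cannot provide in Bacillus.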